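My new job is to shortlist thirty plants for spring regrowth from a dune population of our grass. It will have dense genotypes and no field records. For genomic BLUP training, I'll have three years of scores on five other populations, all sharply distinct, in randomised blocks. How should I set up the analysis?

Everything I learn has to travel from known groups to an unknown one. Whatever I remove as a group difference can't inform that transfer, and any unshrunk trend gets carried over with its full error.

Here a population factor would soak up contrasts that may reveal the effects of dune alleles, while fixed principal components could extrapolate wildly. Those are the probable reasons why the first often trims accuracy and the second occasionally wrecks it, even within the target. My thirty would regrow less well than they might.

I'll therefore adjust for years and blocks, retain population differences, and fit only an intercept plus a random genomic term covering all six populations. Other labs disagree about the penalty, so I need my own check, and random folds could miss it. I'll hold out each scored population whole, compare all three models within it, and note average and worst losses. Structure terms get in only by winning consistently.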